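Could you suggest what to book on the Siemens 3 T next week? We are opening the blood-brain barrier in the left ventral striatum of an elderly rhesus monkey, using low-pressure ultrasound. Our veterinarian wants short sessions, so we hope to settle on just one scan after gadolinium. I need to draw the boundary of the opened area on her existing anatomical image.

Book T1-SPACE (T1-weighted 3D variable-flip-angle turbo spin echo) at TR 700 ms, TE roughly 6.4 ms and 0.5 mm isotropic. Run it after 0.1 mmol/kg gadolinium, align it to her anatomy, and draw around the enhancement.

A subtle opening can disappear into MPRAGE's tissue contrast. FLASH fixes only that, leaving bright vessels that imitate leakage. SPACE also darkens flowing blood, helping you isolate gadolinium in tissue, although slow veins may persist.

Not every lab sees a benefit, so compare it with a post-contrast gradient echo at first, alternating their order.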